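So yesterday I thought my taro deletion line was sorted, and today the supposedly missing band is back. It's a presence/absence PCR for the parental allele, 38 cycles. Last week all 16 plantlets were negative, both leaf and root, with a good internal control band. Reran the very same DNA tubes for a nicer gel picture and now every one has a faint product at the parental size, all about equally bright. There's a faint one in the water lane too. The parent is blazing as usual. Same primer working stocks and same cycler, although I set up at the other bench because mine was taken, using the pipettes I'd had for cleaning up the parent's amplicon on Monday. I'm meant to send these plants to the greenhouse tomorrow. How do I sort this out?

This is almost certainly carryover of the parent's amplicon from Monday's pipettes, and your deletion line is very likely fine. The water lane has the band too, and 38 cycles will pick up just a few molecules. Surviving parental tissue would vary between plantlets and should have shown last week, when your internal control worked.

Rerun today at your own clean bench, using filter tips and pipettes that have never handled PCR product. Use fresh water, master mix and primer dilutions, because the working stocks may now be contaminated. The DNA tubes you opened may be too, so use untouched aliquots or re-extract a little leaf from each plantlet. Include the internal control, two or three water blanks and an extraction blank, and add diluted parent DNA last. Stay at 38 cycles so the result is comparable with last week's.

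If the blanks and plantlets are negative and the controls amplify, you're done. If the blanks still show the band, something remains contaminated, so borrow another lab's bench and reagents, and reorder primers if it persists. Only a band that recurs in particular plantlets from fresh extractions, with clean blanks, would make me suspect chimerism. Hold those back and retest leaf and root separately.

I'd send the plants tomorrow even if the repeat isn't finished, since last week's result stands and a run with a positive blank can't overturn it. Label them individually and take a leaf from each before they go, so you can pull any one later. Use last week's gel or the clean repeat for your picture.

Afterwards, discard the reagents opened at that bench. Wipe the surface and pipette exteriors with fresh 10% bleach, leave it ten minutes and rinse with water, since ethanol won't destroy DNA. The barrels may be contaminated inside, so mark those pipettes for post-PCR work only.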